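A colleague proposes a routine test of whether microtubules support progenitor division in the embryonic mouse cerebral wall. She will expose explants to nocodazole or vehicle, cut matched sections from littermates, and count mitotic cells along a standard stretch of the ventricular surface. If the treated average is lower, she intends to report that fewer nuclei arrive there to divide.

A quick conclusion could mistake mitoses spread farther apart for mitoses lost. At 10 μM, nocodazole makes the apical surface of embryonic day 13 mouse cerebral wall slices about 20–30% longer, reducing density by about a fifth even when numbers hold steady.

Not every lab gets the same result, so she should trace landmark-to-landmark apical length in her counted sections. If treated surfaces are longer, multiplying their density by treated length over vehicle length is a reasonable correction along that axis. I would approve the plan with this step added.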